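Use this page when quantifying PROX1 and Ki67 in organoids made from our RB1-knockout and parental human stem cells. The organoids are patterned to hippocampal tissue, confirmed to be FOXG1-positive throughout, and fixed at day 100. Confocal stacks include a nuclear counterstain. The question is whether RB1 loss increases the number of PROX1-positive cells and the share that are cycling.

1. Proceed with ordinary double labeling. A cone exclusion stain matters in RB1-null retinal tissue, where dividing cone precursors express PROX1. Hippocampal tissue contains no cone lineage.

2. Sample matched regions with identical imaging settings, so that the genotypes are comparable.

3. Score both signals within each nucleus, then divide PROX1+Ki67+ nuclei by all PROX1+ nuclei. Describe these as cycling PROX1-positive cells, since the dentate lineage includes progenitors as well as neurons.

4. Give totals per organoid across independent differentiations, because size and batch affect the counts.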